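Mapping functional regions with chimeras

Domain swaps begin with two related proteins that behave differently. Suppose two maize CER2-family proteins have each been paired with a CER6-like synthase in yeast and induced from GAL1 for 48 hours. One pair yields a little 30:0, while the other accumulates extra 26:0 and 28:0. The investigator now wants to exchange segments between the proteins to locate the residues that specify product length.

First establish that the parents really differ. A maize pair that merely boosts existing products after galactose induction may add two more carbons under constitutive expression, so the chimeras could map a condition-dependent difference.

Retest both pairs using GPD promoters, high-copy plasmids and a wild-type diploid, growing for 72 hours at 30°C in selective glucose. Run empty-vector and single-gene cultures alongside, with standards confirming sensitivity to 30:0 and beyond. If both pairs outreach every control, reconsider the swaps. Build chimeras only if the length difference persists here and in a second diploid.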